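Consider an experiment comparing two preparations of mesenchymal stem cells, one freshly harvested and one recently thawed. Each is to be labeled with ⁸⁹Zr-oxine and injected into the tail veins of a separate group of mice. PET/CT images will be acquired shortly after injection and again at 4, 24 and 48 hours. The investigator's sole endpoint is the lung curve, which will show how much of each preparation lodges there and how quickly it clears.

Most investigators would begin by scanning the mice with no additional treatment and plotting lung activity against time. For this experiment, that is the correct procedure.

More is required when the endpoint is bone uptake or blood kinetics. Some ⁸⁹Zr escapes from labeled cells, travels in the circulation and accumulates in the skeleton, inflating both measurements. Such experiments call for deferoxamine throughout imaging, together with an unchelated comparison group. The endpoint here, however, is pulmonary lodging and clearance, which scanning without a chelator follows adequately.

The work proceeds in six steps.

1. Label both preparations under the same conditions, wash away unbound activity, and record viability and cell number. Prepare equal cell doses as well-dispersed suspensions.

2. Measure each syringe before and after injection, noting the times. Correct both readings to the time of injection and take the difference as the injected activity.

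3. Acquire PET/CT images at the four planned times, keeping acquisition and reconstruction settings constant.

4. Outline both lungs on the CT images by the same rule in every animal, taking care to exclude the liver, and read the total activity inside the outline.

5. Correct for physical decay, unless the software has already corrected to injection time. With t in hours since injection, multiply the measured activity by 2^(t/78.4). Then calculate percent injected dose as 100 × corrected lung activity ÷ injected activity.

6. Plot a curve for each mouse. Take the first value as the measure of initial lodging, and divide each later value by it to obtain the fraction remaining.

Any activity that appears in the knees or spine lies outside this analysis and should not be described as homing. Run both groups without chelator, and compare the fresh and thawed preparations on initial lung uptake and the fraction remaining at each later scan.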